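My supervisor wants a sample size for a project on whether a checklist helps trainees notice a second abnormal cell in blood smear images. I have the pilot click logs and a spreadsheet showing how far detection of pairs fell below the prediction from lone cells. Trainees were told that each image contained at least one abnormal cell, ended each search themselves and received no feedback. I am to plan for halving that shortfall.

The words "at least one" make this shortfall a doubtful planning figure. Trainees had reason to persist until their first cell, then felt free to stop. That raises lone-cell accuracy with little change for pairs, so the shortfall is probably inflated and I could recruit too few people.

I will repeat the pilot saying "zero, one or two," include normal smears and allow empty responses. For each trainee, I will compute P(easy cell found alone) × P(hard cell found alone) − P(both found), then base the sample size on those scores and their spread.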